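Blue resazurin turns pink and fluorescent when living cells reduce it, so we use it to count them. Give hormone-deprived prostate cancer cells an anti-androgen, though, and fluorescence can climb with no increase in number. The drug appears to change how much dye each cell handles.

Now take a gene you have introduced to study how its protein binds chromosomes. Removing the cofactors CBP and p300 can boost its output, and the surplus protein may cover up a loss of binding. Both experiments treat some cellular activity as fixed when the treatment can move it.

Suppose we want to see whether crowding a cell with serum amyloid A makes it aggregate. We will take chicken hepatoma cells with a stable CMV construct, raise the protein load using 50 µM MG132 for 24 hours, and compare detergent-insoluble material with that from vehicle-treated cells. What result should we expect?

Ask what is being held fixed here. It is the rate at which the cells make the protein, our counterpart to dye handling and to the introduced gene's output. And we are applying a drug with consequences throughout the cell. If synthesis sags, we may find little in the pellet and declare that crowding causes no aggregation, without ever having crowded anything.

My two examples went upward, so they can't give you the direction. You have to know that in this line, a day of high-dose MG132 lowers the transcript, constitutive promoter notwithstanding. Expect less protein in lysate and medium, perhaps severalfold less. We don't know why, and toxicity may contribute. Start instead with 1–10 µM for 2–8 hours. Check viability, measure transgene mRNA, and quantify protein in lysate, medium and pellet. Interpret the aggregation result only in a condition where the total cellular load has actually risen.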